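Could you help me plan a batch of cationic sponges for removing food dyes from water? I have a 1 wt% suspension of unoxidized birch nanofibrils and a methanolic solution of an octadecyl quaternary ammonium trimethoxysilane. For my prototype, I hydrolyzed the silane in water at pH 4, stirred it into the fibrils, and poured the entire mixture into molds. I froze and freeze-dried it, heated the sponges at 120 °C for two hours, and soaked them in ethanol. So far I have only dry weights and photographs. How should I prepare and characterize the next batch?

Your acidic route is a sensible one to keep. The thing I look for in such a procedure is whether any liquid is discarded before the cure. Fibrils that are treated at pH 4 and washed straight away can end up with virtually no silane, probably because it has not yet condensed. They need about a day near pH 8 instead. You freeze-dry the entire mixture, so the whole dose goes into the oven with the cellulose. Adding base would invite aggregates with no clear benefit.

I would proceed as follows.

1. Measure the solids content of the suspension, and choose a few silane doses around that of your prototype. Include a batch without silane.
2. Hydrolyze each dose in water at pH 4 for the same time as before, working in a fume hood because of the methanol.
3. Blend it into the fibrils, confirm the pH, and fill the molds with equal masses.
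4. Freeze all the molds in the same way, since ice growth sets the pore structure. Dry them in a freeze-dryer that can handle the methanol present.
5. Cure the sponges at 120 °C for two hours, cool them in a desiccator, and weigh them.
6. Soak them in fresh changes of ethanol and then water. Dry and reweigh them to find how much material was extractable.
7. Record infrared spectra, looking for stronger alkyl bands near 2850 and 1467 cm⁻¹ than in the blank. Disperse a fragment and check for a positive zeta potential.
8. Measure anionic dye uptake per gram at a fixed pH and salt concentration.

Choose the lowest dose that gives enough uptake and a sponge that holds together when wet. Retention depends on the formulation, so let steps 6 and 7 confirm yours. Describe the silane as retained, since these measurements cannot show whether it is bonded to the cellulose.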